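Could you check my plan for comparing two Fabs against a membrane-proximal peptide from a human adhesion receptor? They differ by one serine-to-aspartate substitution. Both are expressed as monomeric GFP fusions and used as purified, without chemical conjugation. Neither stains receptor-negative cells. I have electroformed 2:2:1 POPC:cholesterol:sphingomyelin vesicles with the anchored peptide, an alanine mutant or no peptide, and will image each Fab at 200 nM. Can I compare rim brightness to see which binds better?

Yes, use the vesicles you have. Bare cholesterol-rich bilayers can mislead when a protein carries a membrane-seeking group, such as a synthetic aromatic conjugate. That group can bind lipid without any epitope, and a PEG-lipid coat is then used to recover the specificity seen on cells. Your Fabs have no such attachment, and GFP's chromophore is buried inside the protein, so there is no reason to reformulate.

1. Incubate both Fabs for the same time and image them with identical settings, avoiding detector saturation.
2. For at least 20 vesicles per condition, divide the equatorial membrane intensity by the background intensity. A value of 1 means no detectable binding.
3. Read your mutant and peptide-free samples as ordinary negative controls.
4. Compare the two Fabs on the intact peptide across independent vesicle preparations. A reproducibly higher ratio means more binding at 200 nM, although an affinity would require a concentration series.

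If neither Fab binds, try the peptide in POPC vesicles before blaming reconstitution. Thick, stiff membranes may restrict access to an epitope this close to the surface.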